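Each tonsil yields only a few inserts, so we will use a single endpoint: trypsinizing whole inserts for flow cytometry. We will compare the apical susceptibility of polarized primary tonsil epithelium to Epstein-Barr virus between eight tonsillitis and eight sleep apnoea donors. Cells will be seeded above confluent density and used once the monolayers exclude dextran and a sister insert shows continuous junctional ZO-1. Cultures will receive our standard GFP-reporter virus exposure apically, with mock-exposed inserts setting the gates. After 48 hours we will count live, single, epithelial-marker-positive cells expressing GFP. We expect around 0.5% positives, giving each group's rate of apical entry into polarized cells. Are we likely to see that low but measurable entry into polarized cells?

Counting is feasible in principle. Recovering 50,000 cells would give about 250 positives at the expected rate. Mock inserts address autofluorescence, while viability, singlet and epithelial gates largely exclude dying cells and infected B cells.

The harder issue is which epithelial cells would be green. Dextran exclusion and continuous ZO-1 show that the sheet is broadly sealed, but neither establishes that more than 99.5% of its cells are polarized. Seeding above confluence can leave surplus cells sitting on top of an intact monolayer, with normally basolateral proteins exposed to the inoculum. Cells at the insert wall may also polarize incompletely. Neither population need cause a leak or disrupt ZO-1 staining in the sheet beneath or beside it.

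Very few such cells would be needed. If they made up 2% of the culture and a quarter became infected, they would supply the entire expected signal with no entry into polarized cells. Trypsinization erases their position, and they would pass every proposed gate. A difference between donor groups could then reflect how evenly their cells form monolayers, which prior inflammation might plausibly affect.

The experiment may therefore yield 0.5% positives, but the design gives no assurance that these would represent apical infection of polarized cells, whose true rate could be near zero. Because inserts are scarce, replacing the endpoint makes more sense than adding one.

I recommend fixing the exposed inserts at 48 hours and imaging them whole by confocal microscopy for GFP, ZO-1 and nuclei. Positives within the junction-bounded monolayer should be counted separately from those on top, at edges or beside gaps, and only that first count should be used to compare apical susceptibility between the groups.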